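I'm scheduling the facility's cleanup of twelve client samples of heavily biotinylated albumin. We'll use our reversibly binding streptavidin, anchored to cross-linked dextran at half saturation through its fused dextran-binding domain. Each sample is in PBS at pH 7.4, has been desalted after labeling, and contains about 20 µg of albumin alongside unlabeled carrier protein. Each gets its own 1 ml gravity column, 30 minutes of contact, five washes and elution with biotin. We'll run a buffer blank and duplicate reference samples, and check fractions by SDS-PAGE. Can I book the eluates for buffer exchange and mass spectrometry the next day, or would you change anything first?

The feature of your samples most likely to matter is their heavy biotinylation. An albumin carrying many biotins can engage several streptavidins at once, so it may elute more slowly than a singly tagged protein. With a reversibly binding streptavidin, however, excess biotin occupies each site as it opens and prevents reattachment. I would expect some tailing at worst, and your gels will show which fractions to pool.

Streptavidin leaking into the eluate is also conceivable, since its anchor is noncovalent. Your buffer blank would not fully test this, because it contains no albumin to bridge the tetramers. But each tetramer has several dextran-binding domains, half saturation leaves plenty of vacant dextran for rebinding, and biotin does not compete for that attachment. Bridging neighboring tetramers should, if anything, hold them more firmly. Appreciable leakage would also appear as an extra band in the sample lanes, although traces below gel detection could still contribute a few recognizable streptavidin peptides.

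Client samples could behave differently from your references if they brought in free labeling reagent or something that disturbed the anchor, such as soluble dextran. Desalting into PBS makes that unlikely. Twenty micrograms of albumin is only about 0.3 nmol, or a few nanomoles of attached biotin, which should be comfortably within the capacity of a 1 ml bed. The unlabeled carrier should clear over five washes, separate columns rule out carryover between clients, and the buffer exchange will remove the eluting biotin.

Yes, book the buffer exchange and mass spectrometry for the next day. I am fairly confident that the cleanup will work as written, and your planned gel will reveal any serious loss or contamination before instrument time is spent.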